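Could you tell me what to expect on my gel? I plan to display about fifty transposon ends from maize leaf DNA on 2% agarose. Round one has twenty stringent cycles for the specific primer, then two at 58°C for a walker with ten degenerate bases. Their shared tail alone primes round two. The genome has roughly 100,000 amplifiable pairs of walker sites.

Look at how often each kind of product must pass through an unlikely step. If one passage has probability p, two have roughly p², so a huge pool of candidates can contribute very little.

Your fifty ends and twenty linear cycles give about 1,000 templates per genome, each awaiting a single walker. The 100,000 site pairs each await two. Comparing those counts predicts a hundredfold excess of rubbish, and might persuade you to discard a good gel. The better comparison is 1,000 × p against 100,000 × p², which favors junctions once p is well below 1%. That is the probable explanation for the method's specificity, though p has not been measured.

With so few permissive cycles, expect discrete bands that are real transposon junctions. The tail-only round should roughly preserve the advantage established in the first. Set up round one three ways, with specific primer, walker and both, and dilute each 25-fold for reamplification. Only the pair should give distinct bands, although faint smears in the controls are normal. Should the walker lane show bands or a heavy smear, go from two permissive cycles to one.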